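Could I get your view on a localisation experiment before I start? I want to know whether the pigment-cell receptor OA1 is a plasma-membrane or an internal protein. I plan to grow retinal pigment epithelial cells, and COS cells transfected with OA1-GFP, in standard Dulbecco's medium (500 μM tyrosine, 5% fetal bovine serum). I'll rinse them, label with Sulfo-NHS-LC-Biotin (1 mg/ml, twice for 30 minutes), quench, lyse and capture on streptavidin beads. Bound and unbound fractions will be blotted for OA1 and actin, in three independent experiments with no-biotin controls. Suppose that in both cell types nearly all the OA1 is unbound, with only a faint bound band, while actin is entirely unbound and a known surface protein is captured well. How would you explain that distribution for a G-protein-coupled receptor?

Let's start with what the controls buy us. Unbound actin says the cells stayed sealed, and the captured surface protein says the chemistry worked. Could OA1 simply label poorly, with few exposed lysines? That could weaken its band, but hiding a mostly surface receptor would take very poor labelling despite an hour with excess reagent.

Now let's draw the receptor cycling between surface and endosomes. We are measuring a steady state, and sustained ligand exposure pulls many GPCRs inside. OA1 responds to L-DOPA, which pigment cells make from tyrosine, and tyrosine itself is a close structural relative. Our medium holds 500 μM, roughly five to ten times the plasma level, so even weak binding could give substantial occupancy for days. COS cells lack tyrosinase, but they sit in the same tyrosine, so agreement between the cell types doesn't remove this concern. OA1 also has melanosomal and lysosomal sorting signals, so we should expect some internal pool in any medium.

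We can therefore say that OA1 is mostly internal in this medium, but the likely explanation includes tyrosine-driven internalisation, with the faint band representing a real, depleted surface pool. Before calling it an exclusively internal receptor, let's grow both cell types for a day or two in tyrosine-free medium supplemented to about 1 μM, using dialysed serum, alongside 500 μM and an add-back arm. We'll label on ice and compare bound OA1 as a fraction of total, checking cell health. I expect the surface share to rise in low tyrosine and fall on add-back.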